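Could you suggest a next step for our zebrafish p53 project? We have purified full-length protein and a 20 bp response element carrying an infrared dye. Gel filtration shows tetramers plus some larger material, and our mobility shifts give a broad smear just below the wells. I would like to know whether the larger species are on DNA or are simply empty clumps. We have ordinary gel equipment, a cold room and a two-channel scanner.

Try fixing the binding reaction lightly and looking for your probe on an SDS gel. You might expect detergent to strip it off, since glutaraldehyde hardly reacts with duplex DNA. With human and mouse p53, however, short duplexes travel with the fixed oligomers. That gives you size and DNA content together, which your smear cannot.

Retention needs checking for the fish protein, so begin with fixed, unfixed and probe-only lanes. You want dye that coincides with protein only after fixation.

Titrate fresh glutaraldehyde between 0.01% and 0.5%, choosing a low dose that captures the tetramer. Bind up to 2.5 µg protein and 250 ng probe in 50 µl for 15 minutes at 25°C, then fix for 20 minutes. Add SDS sample buffer, skip heating, and run a 4–12% MOPS gel at 150 V in your cold room. Image the dye before staining the protein.

Large species visible in both images carry DNA. Confirm specificity with a competing nonspecific duplex in your second channel. The retained fraction is unknown, so brightness cannot give you an affinity.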